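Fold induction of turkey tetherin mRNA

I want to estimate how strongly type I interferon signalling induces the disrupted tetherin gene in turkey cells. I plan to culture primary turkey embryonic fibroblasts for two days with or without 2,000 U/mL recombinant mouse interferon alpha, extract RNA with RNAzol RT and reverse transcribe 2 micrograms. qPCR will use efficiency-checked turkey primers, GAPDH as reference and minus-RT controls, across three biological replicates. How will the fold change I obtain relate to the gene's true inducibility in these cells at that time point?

Let's write down the ratio we want: tetherin mRNA in cells with active type I interferon signalling, divided by that in resting cells. What we will actually measure is cells given mouse interferon alpha divided by cells given none. Those match only if the mouse protein activates the turkey receptor.

That is where we run into trouble. Type I interferons are strongly species-restricted, and avian and mammalian versions share only roughly a quarter of their amino acids. Our 2,000 U/mL was calibrated on mammalian cells, so it says nothing about potency here. Even if we generously allowed a thousandth of the activity, we would have only about 2 U/mL. We should expect little or no signalling. Efficiency-checked primers, minus-RT controls and GAPDH normalisation cannot correct for this, because they would faithfully measure two essentially unstimulated cultures.

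We might also wonder whether the disrupted transcript is destroyed by nonsense-mediated decay. A constant decay rate lowers both samples proportionally and largely cancels, provided we can still quantify the baseline. The missing stimulus affects only the numerator, so it cannot cancel. It would also tempt us to conclude, wrongly, that the disrupted gene has lost its interferon response.

So we will most likely obtain a fold change near one, substantially underestimating any real inducibility, and it will not tell us whether the gene can respond. We should use turkey interferon alpha, or chicken interferon alpha, which cross-reacts in this close relative, and titrate it on these fibroblasts with Mx or OASL as a positive control. We can keep the 48-hour sample and add one at about 6 to 12 hours to catch an earlier peak. Only when those control genes rise strongly can we read the tetherin ratio as its inducibility at that time.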